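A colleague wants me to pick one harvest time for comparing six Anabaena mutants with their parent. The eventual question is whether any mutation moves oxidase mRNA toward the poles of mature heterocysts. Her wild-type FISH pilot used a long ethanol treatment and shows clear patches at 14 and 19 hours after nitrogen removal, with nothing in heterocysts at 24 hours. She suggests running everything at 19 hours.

Choosing 19 hours would mostly tell us about developing cells. Her pilot stops just where I would expect a temporary loss of detection: labeling can work until about 20 hours, fail at 24 and reappear in mature heterocysts at 48. The likely reason is an envelope that is tight when new and leakier later, although that is an inference.

My candidate is therefore 48 hours. Before committing, I will run the parent and mutants at 19, 24, 36 and 48 hours, since the timing comes from a single strain and protocol and a mutation could shift it. Every fixed sample gets 70% ethanol for one hour at room temperature, four hours at 4°C and another hour at room temperature.

I will classify cells with the probe channel hidden, requiring reduced pigment and a thick envelope for maturity. Otherwise I might discard the very cells she needs as a second round of proheterocysts. Blank samples get a ribosomal RNA probe to test access. Beside each polarity score I will give the fraction of mature cells labeled, because those that admit probe may not represent the rest.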